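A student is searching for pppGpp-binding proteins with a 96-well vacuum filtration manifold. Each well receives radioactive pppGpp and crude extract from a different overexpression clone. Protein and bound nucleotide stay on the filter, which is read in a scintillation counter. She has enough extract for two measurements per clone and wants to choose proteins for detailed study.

**Why might two identical measurements overlook a selective binder?**

Extracts contain GTP-binding proteins that also hold pppGpp on the filter. Host proteins raise the baseline, and overexpressed ones broaden the distribution. Duplicates reproduce both effects, so a modest binder may stay below threshold and never receive further testing.

**How should she use her extract instead?**

She should measure every clone once without competitor and once with 100 µM unlabeled GTP, which should occupy shared sites and let selective binders stand out. For each plate and treatment, she calculates Z = (retained fraction − mean)/standard deviation, using library wells only. Anything exceeding 2.5 in either treatment advances. The untreated measurement preserves real targets that accept both nucleotides.

**What must she verify?**

Support for the benefit is limited, so she should first establish on her manifold that GTP reduces vector-only and GTPase counts while sparing a known selective binder, adjusting the dose as needed. Afterward, she should inspect raw counts and test purified candidates. Withstanding 100 µM GTP does not establish selectivity at cellular, millimolar levels.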